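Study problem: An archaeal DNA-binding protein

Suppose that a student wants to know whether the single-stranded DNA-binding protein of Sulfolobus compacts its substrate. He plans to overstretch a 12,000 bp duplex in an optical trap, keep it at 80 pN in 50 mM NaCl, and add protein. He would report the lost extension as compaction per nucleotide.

**1. Why might his number misrepresent what happens to one strand?**

The melted tether still has two strands, one taut and one slack. For human APOBEC3G at this force and salt, having both present multiplies the shortening by about ten. Whether the archaeal protein behaves similarly is unsettled, and his design cannot separate such a contribution from compaction of the taut strand.

**2. How should he begin instead?**

He should make a true single strand. With one strand linked to both beads, he holds the duplex at 50 pN while the exonuclease activity of T7 DNA polymerase degrades the other. He then washes out the enzyme and checks the bare tether against the expected single-strand stretching curve. Finally, he measures extension at 80 pN in 50 mM NaCl, first without protein and then near saturation.

**3. Suppose that the digested tether shortens by 72 nm. What should he report?**

The shortening is 72/12,000, or 0.006 nm per nucleotide. He should report that as the compaction at 80 pN, whatever an undigested tether might give.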